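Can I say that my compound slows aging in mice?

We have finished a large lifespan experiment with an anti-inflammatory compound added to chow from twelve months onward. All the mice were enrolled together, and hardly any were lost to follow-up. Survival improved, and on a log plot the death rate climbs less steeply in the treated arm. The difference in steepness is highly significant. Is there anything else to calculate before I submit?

You can say that it extended survival. Saying that it slows demographic aging takes an independent cohort, and no further calculation on these mice can substitute.

Your P value reflects sampling within one enrollment. It leaves out changes between enrollments, such as husbandry shifting when deaths occur. Under the Gompertz model, log HR(t) = Δlog(a) + Δb·t, so quite different combinations of baseline a and slope b give much the same overall benefit. Extra early deaths on treatment resemble slower aging, and unusually few resemble faster aging. Your hazard ratio could therefore hold up while the slope story collapses.

For this paper, feature the Cox estimate and survival curves. Count time from the first dose and use R's flexsurv package:

`flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")`

Give baseline hazard and doubling time, ln(2)/b, side by side with intervals, stating that they await replication. Once you have another cohort, fit it alone and calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), plus the baseline equivalent. Look for agreement in sign and magnitude, since noisy estimates also give a small z. There is too little evidence to tell you the odds of agreement.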